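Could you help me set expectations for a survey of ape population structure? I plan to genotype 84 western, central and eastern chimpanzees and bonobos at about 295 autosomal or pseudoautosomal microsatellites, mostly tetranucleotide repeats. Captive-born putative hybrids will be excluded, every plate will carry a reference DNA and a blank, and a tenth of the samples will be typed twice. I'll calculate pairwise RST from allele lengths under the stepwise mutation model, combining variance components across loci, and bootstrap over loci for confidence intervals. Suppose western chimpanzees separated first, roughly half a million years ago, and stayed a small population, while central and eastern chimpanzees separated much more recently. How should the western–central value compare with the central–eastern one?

What I am physically measuring is PCR fragment length. RST turns that into the share of length variance lying between populations, which reflects how much longer lineages take to coalesce between populations than within them. An earlier western split lengthens the between-population times, while a small western population shortens the within-population times. Both raise the western-central value.

What else could move those lengths? Microsatellites sometimes jump several repeats, have constrained size ranges, or carry flanking insertions and deletions. Multistep changes mostly add noise, because expected squared length differences still grow with time and the mutational scale largely cancels in the ratio. Size constraints could hide divergence, compressing the older comparison more. But half a million years is roughly 20,000 to 25,000 generations, which at plausible mutation rates allows a net drift of only a few repeats. I would expect some compression, whereas erasing the contrast would need something close to saturation, and even then drift in a small western population would still produce differentiation. A flanking indel could give one locus undue weight in the summed variances, but a few such loci are unlikely to determine the ranking among 295, and the bootstrap would show the instability.

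If there were no deeper western separation or extra drift, I would expect similar values for the two comparisons. Mutation rules shared by all three populations would not single out the western animals, and the reference DNA and repeat typing guard against plate shifts doing so.

So I expect western-central RST to be clearly larger than central-eastern RST, plausibly severalfold. As rough expectations, I would pencil in 0.2 to 0.4 against about 0.1 or less, with a bootstrap interval for the difference that excludes zero. The ratio would reflect population size as well as age, so I would not read it as a ratio of split times.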